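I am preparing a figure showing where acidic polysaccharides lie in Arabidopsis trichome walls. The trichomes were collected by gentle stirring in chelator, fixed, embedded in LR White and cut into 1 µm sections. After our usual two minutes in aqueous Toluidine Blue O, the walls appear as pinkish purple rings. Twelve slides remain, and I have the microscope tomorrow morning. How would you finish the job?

Carry on with your two-minute stain. Stirring matters for timing when trichomes go into the dye whole. Those cells often stay faint for the first few minutes and should be given about an hour, probably because their undamaged walls slow its entry. Yours have been sectioned, so the dye lands directly on a cut face of the wall, and the color you describe is what it should produce.

Cover the remaining sections with the same solution for the same two minutes, rinse with water, and mount as you normally do. Photograph them under bright field with fixed illumination, exposure and white balance. Choose profiles without folds or knife marks, and include both stalks and branches where you can identify them. Compare only sections of equal thickness, since thicker ones look darker.

In the legend, describe pinkish purple as indicating acidic polysaccharides, consistent with pectin. Present it as evidence of location, because the shade does not tell you how much pectin the walls held before isolation and processing.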